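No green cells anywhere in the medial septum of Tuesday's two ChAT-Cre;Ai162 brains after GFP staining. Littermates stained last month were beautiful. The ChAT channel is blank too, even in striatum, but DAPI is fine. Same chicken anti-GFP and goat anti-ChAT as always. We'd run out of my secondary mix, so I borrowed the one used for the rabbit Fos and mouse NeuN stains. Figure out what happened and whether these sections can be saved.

The borrowed secondary mix is almost certainly the cause, and the sections should be salvageable. A mix for rabbit Fos and mouse NeuN contains anti-rabbit and anti-mouse antibodies, which won't recognize your chicken and goat primaries. That explains both blank channels with normal DAPI. Native GCaMP6s from Ai162 can be very dim after fixation, so the missing green fits too.

Your primaries should still be bound. If the sections are mounted, soak the coverslips off in PBS, then wash three times for 10 minutes. Block for an hour in 5% normal donkey serum with 0.3% Triton. Add donkey anti-chicken 488 and donkey anti-goat in your usual color at 1:500 for two hours at room temperature, then wash and remount. Avoid goat serum and goat-raised secondaries, because the anti-goat will bind them.

Check the borrowed mix's label first for the same reason. If it contained goat antibodies or serum, wash overnight and expect some extra background in the ChAT channel.

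Try one section containing striatum before committing the rest, ideally alongside a spare from last month's brains stained from scratch. Bright striatal cholinergic interneurons confirm the diagnosis. If the signal is weak, repeat both primaries overnight at 4°C, followed by the correct secondaries. Only if ChAT returns and GFP stays blank would I regenotype those two mice.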